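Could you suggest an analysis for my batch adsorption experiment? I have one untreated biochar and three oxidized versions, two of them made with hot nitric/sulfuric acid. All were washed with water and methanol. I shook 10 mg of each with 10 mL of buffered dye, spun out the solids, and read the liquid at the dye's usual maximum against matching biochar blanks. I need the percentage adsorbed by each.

Calculate nothing until you have verified the dye's spectrum. Despite washing, harshly oxidized biochar can leach material that apparently binds dye, red-shifting it around 35 nm and probably inflating apparent uptake. Dye-free blanks cannot reproduce that interaction.

For every material, dye and pH, scan the supernatant, subtract its biochar blank, and overlay a dye-only control. Proceed only where peak position and shape agree within replicate variation. Evidence on which chars do this is limited, so check all four. Report shifted samples as unquantifiable by this assay, even at their new maximum.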